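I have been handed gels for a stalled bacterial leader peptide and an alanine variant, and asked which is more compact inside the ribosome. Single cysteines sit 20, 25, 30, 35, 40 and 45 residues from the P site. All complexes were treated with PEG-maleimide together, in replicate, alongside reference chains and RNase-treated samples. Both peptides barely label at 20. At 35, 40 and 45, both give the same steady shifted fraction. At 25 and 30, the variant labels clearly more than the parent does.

The natural first move is to compare the shifted fractions directly and call the less labelled chain more compact. Before I do, I should ask whether anything besides burial could be setting those fractions.

That reading fails when constructs label to different extents even with their cysteines outside the tunnel. An extended chain with a low ceiling can then look more buried than a compact one. Here, though, positions 35, 40 and 45 give one flat level shared by both peptides. Dividing each series by its plateau would mean dividing everything by the same number, which cannot change the order. The direct comparison is sound, and I will use it.

First, I will subtract the local background from each band and calculate shifted/(shifted + unshifted) for every lane.

Second, I will compare parent and variant at 25 and at 30, showing the individual replicates so that the gap can be judged against the scatter. Position 20 is protected in both and does not help to rank them.

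Third, I will look at the RNase lanes. The poorly labelled cysteines should become more reactive once the chain is released, as expected if the ribosome was shielding them. They need not shift completely.

Fourth, I will check that the compact and extended reference chains behaved as expected in this batch.

If those routine checks hold, I will report that the parent is more compact, because its cysteines remain sheltered at distances where the variant's are becoming accessible. The figure can show the raw fractions at all six positions, and no new constructs are needed.

I will keep the claim to overall compaction, since these gels cannot separate a short helix from a general tightening. Whether the alanine also weakens stalling is a question for an arrest assay.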